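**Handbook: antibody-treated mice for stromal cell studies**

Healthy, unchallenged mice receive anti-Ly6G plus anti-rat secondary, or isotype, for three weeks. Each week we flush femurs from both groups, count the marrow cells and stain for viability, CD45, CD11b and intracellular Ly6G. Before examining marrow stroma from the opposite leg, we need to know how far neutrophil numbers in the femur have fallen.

1. Use total neutrophils. Pooling can mislead in the nose, where Siglec-F+ neutrophils may be depleted more consistently than Siglec-F− ones, but healthy marrow has too few positive cells to matter. Nasal findings are mixed, so check them before adapting this entry to that site.
2. Count live CD45+ CD11b+ intracellular-Ly6G+ singlets per femur, because percentages also shift with other lineages.
3. Report 100 × (1 − treated mean / same-week control mean), with a confidence interval, at every harvest, because depletion can change over time.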